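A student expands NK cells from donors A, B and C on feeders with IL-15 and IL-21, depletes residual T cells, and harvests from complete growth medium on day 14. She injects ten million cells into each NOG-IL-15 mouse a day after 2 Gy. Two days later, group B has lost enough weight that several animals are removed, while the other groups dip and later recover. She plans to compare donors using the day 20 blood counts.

1. What would a quick comparison of the counts get wrong?

It would treat group B's survivors as representative. Cells taken directly from expansion arrive activated and can cause acute, donor-dependent weight loss, which irradiation worsens. The removals are therefore not random. Depleting T cells addresses later graft-versus-host disease and cannot be relied on here.

2. What should she change?

Above all, she should wash every donor's cells on day 12 and withhold all cytokines, including IL-15, until injection on day 14. This can prevent the weight loss without reducing engraftment. She should grow spare cells and recount viable ones at harvest. Her radiation dose is also probably excessive for this strain, so she should try 0.9 Gy on day 10.

3. How can she tell whether it works?

The evidence is slim and not all labs agree, so she should pilot each donor alongside irradiation-only mice. She should look for lower CD69 than in unrested cells, stable daily weights and undetectable plasma human interferon-gamma, although that cytokine is not a proven cause.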